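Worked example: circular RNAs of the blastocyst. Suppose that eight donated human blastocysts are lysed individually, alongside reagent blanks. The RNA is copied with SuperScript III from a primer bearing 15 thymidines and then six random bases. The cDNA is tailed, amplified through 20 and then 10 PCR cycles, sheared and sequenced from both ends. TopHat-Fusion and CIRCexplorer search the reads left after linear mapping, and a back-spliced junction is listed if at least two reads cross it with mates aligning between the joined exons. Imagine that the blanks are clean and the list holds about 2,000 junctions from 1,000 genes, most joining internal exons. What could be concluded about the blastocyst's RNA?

It helps to follow one circle from the embryo to your list. It has no poly(A) tail, but your primer ends in six random bases, so it can prime internally, and no poly(A) selection discards the circle first. The cDNA is then tailed and amplified like any other. After shearing, fragments from the body of the circle map as ordinary linear RNA, and only those crossing the back-splice reach your search. Rare circles will be lost along the way, so the list will be incomplete.

Could linear RNA enter the same route? Reverse transcriptase can switch templates, PCR can form chimeras, and similar exons can misalign, none of which a blank would reveal. To overturn the result, though, these accidents would have to generate most of 2,000 junctions precisely at annotated splice boundaries, in reversed order within one gene. Switching and chimeras generally occur at short stretches of homology, with no strong preference for those boundaries. Your mate requirement further excludes many misalignments and trans-spliced or duplicated-exon transcripts. Some false entries will survive, but they are unlikely to dominate, and the preference for internal exons fits back-splicing, which needs a splice site on each side.

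The weaker point is counting. After 30 PCR cycles, two reads may descend from one molecule, and the enzyme can travel around a small circle more than once. This makes abundance estimates and minimally supported entries uncertain without explaining away the population.

You can reasonably conclude that human blastocysts contain a diverse set of exonic circular RNAs, with candidates from about a thousand genes. Give most weight to junctions recurring in several embryos, and confirm any you intend to pursue with divergent primers, junction sequencing and RNase R resistance against a linear control. The list does not establish their function, their cell lineage, or whether they were inherited from the oocyte or newly transcribed.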